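Labels can make molecules sticky in ways that their users never intended. That seems to connect today's reading. A peptide that dissolves readily can become insoluble once it carries a dye for a polarization assay, even with the binding motif untouched. The cause is unknown, and the workaround is to label another peptide that binds the same site.

Then there is the overproduced mutant kinase that collects at the ends of cilia when fused to a green protein, but not a red one. Self-association of the green tag may explain it. I can't claim a common mechanism, but both behaviours belong to a particular labelled version.

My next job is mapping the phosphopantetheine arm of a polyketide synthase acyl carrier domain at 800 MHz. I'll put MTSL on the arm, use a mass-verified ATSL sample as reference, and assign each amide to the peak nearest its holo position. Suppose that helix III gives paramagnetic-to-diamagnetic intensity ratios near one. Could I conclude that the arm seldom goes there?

I'd be letting one derivative speak for another, although each can form its own associations. ATSL is my dye or green tag, and the domain's surface is what it might cling to. Here the sign would be subtler than a precipitate. ATSL can hinder the arm and give two slowly interconverting states of identical mass, probably both docked. I don't know how general that is.

My assignment rule would pick one member of each doubled peak. With about half the proper denominator, a real 50% loss of intensity would look like none. So I couldn't exclude visits to helix III.

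I'll take the reference from the MTSL sample itself. After the last paramagnetic spectrum, it gets fivefold excess ascorbic acid for two hours at 25 °C, with no DTT or TCEP to cleave off the label. I'll verify the pH and wait for intensities to level off. Then I'll count peaks against holo, looking for single signals shifted by no more than about 0.1 ppm, and calculate the helix III ratios from that spectrum.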